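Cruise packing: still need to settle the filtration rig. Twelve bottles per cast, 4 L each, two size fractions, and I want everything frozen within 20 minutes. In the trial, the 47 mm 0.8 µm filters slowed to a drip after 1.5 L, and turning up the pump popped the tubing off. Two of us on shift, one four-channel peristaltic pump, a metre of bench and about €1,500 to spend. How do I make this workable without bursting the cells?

I'd settle for about 1 L per bottle, since 48 L in 20 minutes needs 600 mL/min per channel, too much for those filters.

1. Buy 24 inline 47 mm holders, barbed fittings, clamps and pressure gauges, and preload before each cast.
2. Put a 200 µm mesh on each intake, then your coarse filter and the 0.8 µm in series.
3. Run three rounds of four bottles, five minutes each at about 200 mL/min. Stay below roughly 0.2 bar, stop when flow drops, and record volumes.
4. Have one person pump while the other freezes filters in liquid nitrogen.

Test RNA yield before sailing. If you need all 4 L, borrow 142 mm holders, with about nine times the area, and a second pump.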